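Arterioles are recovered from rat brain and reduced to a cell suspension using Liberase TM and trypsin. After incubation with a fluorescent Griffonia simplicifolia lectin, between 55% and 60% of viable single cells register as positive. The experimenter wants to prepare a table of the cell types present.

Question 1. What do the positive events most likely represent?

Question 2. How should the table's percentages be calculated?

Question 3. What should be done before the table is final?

Answer 1. The events come from dispersed vessel walls, whose smooth muscle binds this lectin under these conditions while CD31-positive endothelium does not. They are probably muscle, despite the reagent's endothelial use in mouse brain.

Answer 2. Add CD31 and CD11b antibodies in different colours. Express cells positive only for lectin as a percentage of live singlets for muscle, and use CD31 for endothelium.

Answer 3. Since labs report differing patterns, check that lectin and CD31 stain separate populations. Keep the label "presumptive" until sorted cells show Acta2 and Myh11 enrichment.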